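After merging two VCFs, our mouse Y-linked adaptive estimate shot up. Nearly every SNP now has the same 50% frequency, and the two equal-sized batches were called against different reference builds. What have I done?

You've almost certainly turned batch into genotype. The same Y position has different coordinates in the two builds, so each batch's variants appear absent from the other. If the merge filled those gaps as reference, as bcftools merge does with --missing-to-ref, any variant carried by a whole batch lands at exactly 50%. One batch is also being annotated at the wrong coordinates, scrambling the synonymous and nonsynonymous counts, so discard this estimate.

To confirm, look at twenty of those SNPs and see whether the carriers split perfectly by batch. Running bcftools norm --check-ref w on each original file against your reference should expose the mismatched one. If individual males are heterozygous instead, suspect collapsed Y repeats or reads from the X.

The clean fix is to realign both batches to one build, such as GRCm39, and jointly call the males with the Y haploid, using matching annotation and outgroup coordinates. Keep to single-copy regions with normal depth, because most of the mouse Y is ampliconic.

If you have only the VCFs, lift one over with Picard LiftoverVcf, check the rejected records, and merge with absent genotypes left missing. Use only sites known to be callable in both batches, or analyse each separately on its own build. Even then, expect a wide interval from so few completely linked genes.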